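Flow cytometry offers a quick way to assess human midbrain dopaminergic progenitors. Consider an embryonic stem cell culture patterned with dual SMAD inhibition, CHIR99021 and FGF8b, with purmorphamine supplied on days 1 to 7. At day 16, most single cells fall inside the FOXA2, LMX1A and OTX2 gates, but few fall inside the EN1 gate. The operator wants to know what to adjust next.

Keep purmorphamine in the medium until patterning ends, alongside a control withdrawn on day 7. FOXA2 becomes widespread before Hedgehog stimulation has finished its work, so continued exposure can markedly enlarge the EN1 population while the other three gates barely change. Adjusting only WNT or FGF8 overlooks this cause. Harvest both arms together, and choose the schedule giving more EN1/LMX1A double-positive events among all single cells, with FOXA2 and OTX2 preserved. Evidence for the effect is limited, so confirm it in at least three differentiations with everything else fixed.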